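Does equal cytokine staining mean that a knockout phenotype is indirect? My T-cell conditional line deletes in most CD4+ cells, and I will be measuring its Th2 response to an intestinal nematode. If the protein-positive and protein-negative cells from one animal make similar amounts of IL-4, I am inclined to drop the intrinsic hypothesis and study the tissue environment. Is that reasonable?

No, because both populations could be defective. With Bcl11b and dLck-iCre, mesenteric node cells that keep the protein are impaired alongside deleted cells during Heligmosomoides polygyrus bakeri infection, and mutant cells still have an intrinsic defect. Your line may or may not do likewise. Check your protein-positive cells against CD4+ cells from separate, identically infected control mice. If yours are weaker, the equal staining cannot exclude an intrinsic role. Keep your hypothesis until you have compared mutant and control donor cells in one host, as in a mixed bone marrow chimera.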